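The liquid dripping from a nickel column can contain the very protein that the column should catch. Histidine-tagged fusions with positively charged peptides often escape this way, possibly because their tags are hidden. Detergent pretreatment improves recovery. In general, failure to bind need not mean that a target is absent.

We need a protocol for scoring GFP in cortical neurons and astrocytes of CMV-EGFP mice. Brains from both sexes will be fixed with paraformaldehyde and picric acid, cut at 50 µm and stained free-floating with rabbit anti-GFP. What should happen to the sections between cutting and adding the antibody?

Scoring depends on a binding site staying reachable in crosslinked tissue, and unreachable sites go uncounted. The antibody is our column, and fixation probably conceals its site on GFP. Astrocytes can then stain faintly beside bright neurons, making broad expression look neuronal. Unlike the purification problem, this one calls for heat, and detergent should not be assumed to substitute.

1. Divide adjacent sections into two sets, each including transgene-negative tissue.
2. Heat one set at 80°C for 15 minutes in 0.1 M Tris, pH 8.0, with 50 mM glycine. Cool and rinse.
3. Block both, then stain for GFP with NeuN or S100β.
4. Image identically and compare the GFP-positive fractions before calling any cell type negative.
5. Keep the heating if a fraction rises and negative tissue remains blank.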